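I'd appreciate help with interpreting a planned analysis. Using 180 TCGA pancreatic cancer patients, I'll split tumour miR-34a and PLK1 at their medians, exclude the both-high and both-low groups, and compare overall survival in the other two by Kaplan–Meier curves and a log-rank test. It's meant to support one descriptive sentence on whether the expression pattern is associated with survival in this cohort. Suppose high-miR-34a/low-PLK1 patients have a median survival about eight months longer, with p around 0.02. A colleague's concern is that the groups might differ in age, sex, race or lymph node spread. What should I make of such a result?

The log-rank comparison is unadjusted, so your colleague may be right that the groups differ, particularly in nodal spread. That would matter if you claimed that the pattern causes longer survival or predicts it independently of clinical factors. Your sentence claims only an association in this cohort, and an imbalance could help explain that association without making it untrue. Nodal spread might even be part of how the biology affects survival.

You can therefore report the result as planned, with the group sizes: "In this cohort, patients with high-miR-34a/low-PLK1 tumours had a median overall survival about eight months longer than those with the opposite pattern (unadjusted log-rank p ≈ 0.02)."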